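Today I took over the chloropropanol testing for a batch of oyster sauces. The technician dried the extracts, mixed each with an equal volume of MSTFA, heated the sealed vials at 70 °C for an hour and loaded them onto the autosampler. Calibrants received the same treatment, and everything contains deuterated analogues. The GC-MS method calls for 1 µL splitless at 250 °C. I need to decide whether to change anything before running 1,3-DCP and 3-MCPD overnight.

That hour at 70 °C means the derivatives already exist before injection. Inlet heat becomes a concern when MSTFA and untreated extract are injected together and must react in the liner. The reagent boils near 130 °C and probably escapes too soon, so about 100 °C or a slow ramp from a cool start can help. Even that benefit varies between labs and needs checking with a temperature scan. My inlet only has to vaporize and transfer finished derivatives. I will keep 250 °C, check the usual blank and low spike, and run the batch.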